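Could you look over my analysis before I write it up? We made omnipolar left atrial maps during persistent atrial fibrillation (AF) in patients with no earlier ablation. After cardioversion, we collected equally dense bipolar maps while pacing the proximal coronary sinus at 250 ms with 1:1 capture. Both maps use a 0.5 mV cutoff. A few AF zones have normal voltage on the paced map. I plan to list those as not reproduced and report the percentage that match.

Go ahead as planned. Missing zones mislead when the only reference is sinus rhythm or slow pacing, because tissue that loses voltage at AF-like rates can look normal there. Your reference was captured at 250 ms, so that tissue has already been challenged at a suitable rate.

Pair points within 3 mm along the surface, state your overlap rule, and divide the matched zones by all AF zones assessed. Report the remainder as not reproduced at 250 ms. A match establishes reproducibility, although it does not prove fibrosis.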